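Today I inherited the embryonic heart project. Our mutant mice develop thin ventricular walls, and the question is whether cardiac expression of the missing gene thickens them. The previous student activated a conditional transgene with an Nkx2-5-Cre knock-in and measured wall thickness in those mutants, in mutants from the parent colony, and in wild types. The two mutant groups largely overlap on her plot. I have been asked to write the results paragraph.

Writing "cardiac expression had no effect" could bury a real rescue. The knock-in disables one copy of Nkx2-5, a gene needed for heart development, so it might thin mutant walls further while the transgene builds them back up. To find out, I need stage-matched mutant littermates with the same Cre allele, with and without the transgene. I'll subtract the Cre-only mean thickness from the expressing embryos' mean and judge rescue by that difference and its confidence interval. Until then, my paragraph can say only that normal thickness was not restored.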